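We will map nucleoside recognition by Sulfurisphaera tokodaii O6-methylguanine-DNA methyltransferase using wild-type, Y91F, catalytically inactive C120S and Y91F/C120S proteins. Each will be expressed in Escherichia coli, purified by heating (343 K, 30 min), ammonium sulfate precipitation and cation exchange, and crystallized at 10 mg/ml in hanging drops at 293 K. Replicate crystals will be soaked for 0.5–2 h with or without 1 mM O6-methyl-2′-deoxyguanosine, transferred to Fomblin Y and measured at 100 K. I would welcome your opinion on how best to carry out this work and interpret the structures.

The plan is sound. Use C120S and Y91F/C120S to map recognition of the intact nucleoside, and treat soaked wild-type and Y91F crystals as probable reaction products.

Proteins retaining Cys120 can accept the methyl group irreversibly. Transfer will be slow with a free nucleoside and a thermophilic enzyme at 293 K, but these soaks may still yield S-methylcysteine and an otherwise empty pocket, which would not imply failed binding. Compare short and long soaks with unsoaked crystals, and confirm methylation by intact mass (+14 Da). Keep Cys120 reduced during purification, and validate ligands with omit maps. Superposing the two inactive complexes will then show how the Tyr91 hydroxyl contributes to positioning the base.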